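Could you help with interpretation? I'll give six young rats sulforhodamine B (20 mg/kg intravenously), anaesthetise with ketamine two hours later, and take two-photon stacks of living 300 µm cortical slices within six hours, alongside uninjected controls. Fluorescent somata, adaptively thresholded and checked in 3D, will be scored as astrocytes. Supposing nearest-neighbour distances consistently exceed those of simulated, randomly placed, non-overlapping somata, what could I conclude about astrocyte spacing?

The first thing to consider is what else the dye labels. Intravenous sulforhodamine B strongly favours astrocytes, and healthy neurons, microglia and oligodendrocyte precursors should contribute few bright somata. Sulforhodamines can reach oligodendrocytes through gap junctions, but these are a minority in young cortical grey matter. Your uninjected controls address autofluorescence and won't identify those cells. However, mixing in an independently positioned population generally adds short neighbour distances and pushes the pattern towards randomness. To create your result, the contaminants would have to be both numerous and regularly spaced, which is unlikely. They could modestly inflate density and weaken the spacing effect.

Slicing also does more than expose the tissue. Damaged cells at the cut faces can lose dye or admit it nonspecifically, and hours in the bath allow some washout and swelling. Loading occurs in the intact animal, though, before ketamine or cutting, and brief anaesthesia won't rearrange somata. Random loss of labelled cells cannot make a random pattern regular, while uniform swelling is largely accounted for by simulating the observed density. Use the healthy interior, omitting roughly the outer 30–50 µm, and give the simulations the same cell count and boundaries.

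Finally, thresholding could merge touching somata and erase the shortest distances. That would matter if your excess were confined to about one soma diameter. With somata roughly 10 µm across, neighbours typically a few tens of micrometres apart, and your 3D checks, it is unlikely to explain a consistent shift.

You could conclude that the labelled cortical astrocytes are spaced more regularly than chance, beyond what the physical size of their somata requires. That fits astrocytes occupying separate territories, although soma positions alone don't establish active repulsion or how much their processes overlap.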